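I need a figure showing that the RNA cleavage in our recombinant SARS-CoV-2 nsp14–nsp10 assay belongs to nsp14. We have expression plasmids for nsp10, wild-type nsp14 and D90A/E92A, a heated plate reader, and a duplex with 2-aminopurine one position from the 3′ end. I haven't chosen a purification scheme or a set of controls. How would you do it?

The tempting design rests the whole attribution on one mutant giving no signal. But an altered active site and an impurity can both produce slow turnover, and a single trace cannot distinguish them. If you co-purified the mutant complex and saw a rise, you might condemn a valid assay, with no separate components available to investigate it.

D90A/E92A is not an agreed zero. It can show an nsp10-dependent lag and gradual rise with your reporter, although other groups find no activity by FRET or gel. Why they differ is untested, so design for either outcome.

Purify all three proteins separately. Start with 10 µM duplex, 0.05 µM nsp14, 0.5 µM nsp10 and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm. Run six conditions: RNA only, each of the three proteins alone, and each nsp14 with nsp10. Continue well beyond the wild-type plateau.

Activity that emerges on mixing supports catalysis by the complex, though for the mutant it leaves wild-type carryover open. Comparable activity from a lone protein suggests contamination. Add a gel of the same preparations, and state your detection limit in the legend.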